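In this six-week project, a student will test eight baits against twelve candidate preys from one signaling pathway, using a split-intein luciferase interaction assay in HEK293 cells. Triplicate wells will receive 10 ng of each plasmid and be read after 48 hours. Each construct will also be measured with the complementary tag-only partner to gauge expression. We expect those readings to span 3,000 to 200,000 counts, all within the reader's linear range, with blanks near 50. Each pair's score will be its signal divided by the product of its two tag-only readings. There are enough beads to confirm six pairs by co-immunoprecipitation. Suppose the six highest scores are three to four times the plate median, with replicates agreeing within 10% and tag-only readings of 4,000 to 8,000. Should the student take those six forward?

What strikes me is that all six winners come from the bottom of a tag-only range spanning 3,000 to 200,000. Real interactions might cluster there, but I want to know whether the scoring would put them there anyway.

Noisy denominators seem an unlikely cause, since 4,000 counts is 80 times the blank. Agreement within 10% argues against chance transfection differences, although it would not expose a systematic bias. Reader saturation is excluded for the tag-only readings.

That leaves what happens between expression and light. Dividing by the product assumes that signal rises in proportion to each partner's abundance, as it would for dilute, reversible binding. Here, though, partners that meet undergo irreversible splicing, which consumes the precursors and leaves luciferase to accumulate over 48 hours. Signal can then approach a limit set by the scarcer partner. The tag-only readings arise from the same chemistry, so they need not be proportional to abundance either. In addition, any constant background in a pair's signal is magnified by a small denominator.

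Could this be large enough? As an illustration, I compare a pair reading 6,000 each with an equally interactive pair reading 24,000 each. The second denominator is sixteen times larger. If signal follows the limiting partner and rises only fourfold, the dim pair scores four times higher with no difference in binding. That does not show the assay behaves this way, but it means a threefold to fourfold lead cannot distinguish binding from overcorrection. The clustering makes me take that risk seriously, and the 96 pairs already measured can test it without using any beads.

I would not take these six forward on this score. I would have the student fit log pair signal against the two log tag-only readings across the plate, letting the data set the slopes, and spend the beads on the six pairs furthest above that trend, including any original winners that remain. I am confident that reranking is warranted, though unsure how many of the six will survive it.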